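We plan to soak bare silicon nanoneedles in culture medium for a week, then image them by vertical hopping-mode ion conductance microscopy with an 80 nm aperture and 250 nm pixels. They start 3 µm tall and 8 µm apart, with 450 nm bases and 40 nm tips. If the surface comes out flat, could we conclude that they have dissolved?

You would be inferring absence with a probe that travels almost parallel to the surfaces it must detect. Such surfaces can go unrecorded, probably because they barely reduce the current that tells the probe to stop.

Your walls are about 4° from vertical, and the tips are smaller than both aperture and pixel. The pipette could reach its setpoint only near the substrate, so you might report dissolution of an intact array.

Sharp, steep needles can vanish altogether in vertical scans, so flatness would not establish their loss. Tilt the pipette and its hopping axis to about 33° above the substrate, and allow hops exceeding 5.5 µm. Detection may vary between instruments, so first confirm that your settings reveal an unsoaked array. Then scan the soaked chip identically, and check any apparent loss by electron microscopy.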